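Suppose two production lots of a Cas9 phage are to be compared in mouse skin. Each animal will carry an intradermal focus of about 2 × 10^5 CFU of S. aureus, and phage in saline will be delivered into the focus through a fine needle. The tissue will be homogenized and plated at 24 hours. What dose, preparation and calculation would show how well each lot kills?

Work backward from a colony. It represents a bacterium that survived, or a descendant of one. For Cas9 to kill a cell, a phage must reach it and deliver DNA, and the cell must then make both the nuclease and its guide.

Reaching the cells sets the dose. Particles needed equal MOI times CFU, so an MOI of 500 calls for 500 × 2 × 10^5 = 1 × 10^8 particles.

Expression depends on the cell's surroundings. This is thought to be the step that fails when phage is sprayed on top of skin in a liquid that soon evaporates. Such a spray yields no detectable killing, although swabbed hydrogel does. Here, however, both bacteria and phage lie within hydrated dermis, where plain liquid is effective and a reduction of several hundredfold is a reasonable expectation.

Finally, growth, host defenses and the injection itself also affect counts. Non-targeting phage shares those influences, so targeted killing equals mean log10 CFU with non-targeting phage minus mean log10 CFU with the test lot. Inject both lots in saline and compare them on that difference.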